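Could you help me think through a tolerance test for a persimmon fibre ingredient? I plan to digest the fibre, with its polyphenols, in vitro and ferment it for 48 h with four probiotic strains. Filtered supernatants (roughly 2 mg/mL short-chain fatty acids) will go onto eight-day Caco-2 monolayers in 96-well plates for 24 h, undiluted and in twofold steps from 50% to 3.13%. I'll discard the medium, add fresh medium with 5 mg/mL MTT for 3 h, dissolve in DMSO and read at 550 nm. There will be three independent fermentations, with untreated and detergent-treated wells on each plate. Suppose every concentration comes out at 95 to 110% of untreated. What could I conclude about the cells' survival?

MTT reports reducing activity, so I would first ask whether extra signal could hide lost cells. Persimmon tannins stick to protein and plastic and can reduce MTT themselves, while short-chain fatty acids can alter metabolism. However, changing the medium removes most soluble reductant, and much of the tannin should stay with the solids or on the filter. Any remaining boost would have to cancel cell loss almost exactly across a 32-fold dilution range, which is unlikely.

The MTT itself deserves a look, because 5 mg/mL is usually the stock concentration, about ten times the working level. Dense monolayers can make enough formazan to approach the reader's limit, which detergent wells would not reveal. That matters only if your untreated absorbances are outside the linear range, and diluting the DMSO extract would settle it.

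With readings in range, you could reasonably conclude that the supernatants caused no appreciable loss of Caco-2 viability over 24 hours, even undiluted. I would report this as no cytotoxicity detected by MTT. It applies to the filtered fermentation products, rather than the fibre and its bound tannins, and would not resolve the loss of a few percent of the cells.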